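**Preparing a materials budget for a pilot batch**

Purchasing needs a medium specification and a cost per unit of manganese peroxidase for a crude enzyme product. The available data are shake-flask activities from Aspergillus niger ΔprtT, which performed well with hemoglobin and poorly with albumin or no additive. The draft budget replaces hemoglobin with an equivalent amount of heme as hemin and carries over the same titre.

Hold the order, because that titre may disappear with the hemoglobin. Hemin can leave production unchanged, while heme-free soy or milk can provide the whole benefit, including in ΔprtT strains. Albumin is a poor stand-in for those proteins, so its weak showing does not justify buying heme.

1. Prepare flasks with 5 g/L soy protein or 7.5 g/L skim milk from 50 g/L stocks autoclaved for 15 minutes.
2. Include no additive, fresh hemin, protein plus hemin, and filter-sterilized hemoglobin at equal protein doses. Supply 5 g/L casamino acids to all.
3. Measure blank-corrected activity on each of four days, since supplemented cultures may keep climbing after controls decline.
4. Subtract the same day's no-additive activity, then divide each gain by hemoglobin's. A ratio near or above one identifies a replacement.
5. Divide medium cost per litre by recoverable enzyme units per litre, allowing for harder cleanup with soy or milk.

Neither suits a chemically defined specification. Outcomes differ among laboratories, so confirm the choice in your production medium, and budget for hemin only if it helps there.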